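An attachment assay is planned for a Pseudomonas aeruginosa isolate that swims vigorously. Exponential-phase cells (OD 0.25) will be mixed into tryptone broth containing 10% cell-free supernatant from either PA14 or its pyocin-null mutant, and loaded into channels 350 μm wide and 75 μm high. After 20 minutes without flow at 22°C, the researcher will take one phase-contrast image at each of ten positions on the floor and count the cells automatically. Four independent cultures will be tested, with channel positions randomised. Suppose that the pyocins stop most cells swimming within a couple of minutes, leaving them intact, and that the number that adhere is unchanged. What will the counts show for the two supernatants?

Let's start with what the camera sees. A single phase-contrast image records any intact cell near the floor, whether it is stuck, swimming past or just lying there. With no rinse, we have nothing to separate these, so we need to know whether cells that stop swimming can sink in time.

If we treat a cell as a sphere of radius 0.5 μm, about 0.1 g/ml denser than broth, Stokes' law gives roughly 0.05 μm per second, or 3 μm per minute. Over the remaining 18 minutes, that is 50–60 μm in a channel only 75 μm high. Brownian motion blurs this by a few tens of micrometres, but we still bring something like half or more of the immobilised cells close to the floor.

Could the control match that? Swimmers do accumulate near surfaces, but they divide between floor and ceiling and keep escaping into the liquid. At tens of micrometres per second, their swimming overwhelms settling. Unless most already stick to the floor within 20 minutes, which is unlikely, the settled cells will be a large addition.

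So we should expect higher counts with PA14 supernatant than with the pyocin-null supernatant, roughly twofold to severalfold depending on the control's floor population, even though adhesion is unchanged. It would look reproducibly like pyocin-induced attachment. To measure adhesion, we should flush both channels at the same gentle, defined shear before counting, or take short movies and count only cells that stay fixed, excluding those that jiggle and drift.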